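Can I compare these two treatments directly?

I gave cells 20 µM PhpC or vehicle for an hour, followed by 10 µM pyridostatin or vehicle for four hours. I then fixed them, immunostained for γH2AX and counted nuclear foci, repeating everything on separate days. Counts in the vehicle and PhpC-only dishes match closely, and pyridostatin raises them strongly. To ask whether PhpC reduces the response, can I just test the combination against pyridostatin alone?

Yes, you can. That comparison misleads when PhpC raises the background, as it can with azMultiTASQ staining of pre-extracted, fixed cells, where each ligand response needs its own baseline. You are counting γH2AX, and your PhpC-only dishes match vehicle, so both treatments start from the same level.

Take the mean count per nucleus for each condition on each day, and run a paired test on the log means, pairing by day. Report the ratio of the combination to pyridostatin alone with its confidence interval. A ratio convincingly below one indicates a reduced response.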